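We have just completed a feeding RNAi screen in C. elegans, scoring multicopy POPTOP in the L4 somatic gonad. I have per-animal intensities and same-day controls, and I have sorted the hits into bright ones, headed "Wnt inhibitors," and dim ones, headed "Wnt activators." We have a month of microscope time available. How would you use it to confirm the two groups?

Rename the groups "raises reporter" and "lowers reporter" first. In this tissue, POPTOP can climb when POP-1 builds up in nuclei, so your bright group may contain activators.

Spend a few days calibrating, because experience across labs is inconsistent. Compare background-subtracted signals with matched controls. Expect sys-1 RNAi to leave about a tenth of the signal. Expect a temperature-sensitive mutant of the activator lit-1, shifted one day before imaging, to give two to three times the signal. Also check that bright hits lose their increase with sys-1 targeted from the same vector.

Give most of the month to localization and fate for both groups. Image gonadal GFP::POP-1 and LIT-1::GFP, where more nuclear POP-1 and less LIT-1 point to faulty export. Treat mothers and count their offspring's seam cells against the normal 16 per side. Measure posterior/anterior nuclear GFP::POP-1 in seam sisters, watching for a drift from about 0.75 toward 1.

A bright hit with accumulated POP-1 and missing seam cells probably restrains POP-1 and may support signaling. Seam evidence is indirect, so classify only hits whose readouts agree.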